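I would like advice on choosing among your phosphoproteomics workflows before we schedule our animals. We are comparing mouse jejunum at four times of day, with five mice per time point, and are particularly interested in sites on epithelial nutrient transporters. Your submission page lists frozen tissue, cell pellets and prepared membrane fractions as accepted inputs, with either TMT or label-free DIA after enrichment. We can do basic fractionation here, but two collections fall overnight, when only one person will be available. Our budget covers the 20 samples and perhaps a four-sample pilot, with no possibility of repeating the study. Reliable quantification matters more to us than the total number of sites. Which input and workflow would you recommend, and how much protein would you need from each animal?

I recommend villi released with cold EDTA, submitted as frozen cell pellets, with TMT. Scraping is quicker, but can leave transporters such as LAT4 badly degraded, probably by mixing ruptured cells with digestive proteases. Daily phosphorylation changes can survive the slower isolation, though some drift is possible and not every transporter is so fragile, so pilot it first.

Aim for 1 mg of protein per mouse. That allows a typical 200 to 300 µg input, a repeat and a total proteome measurement, which you need to distinguish changes in phosphorylation from changes in transporter abundance. Please confirm the final input and include that measurement when requesting your quote.

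TMT offers good precision and few missing values within a set, and fractionating the pooled sample helps reach scarce sites. I would use two sets of ten, each with two or three mice per time point and a common pooled reference. Some sites will appear in only one set. DIA avoids that split and TMT's ratio compression, so it is the better choice if it detects your key sites consistently.

For the pilot, split the jejunum of two spare mice between villi and scrapings, freeze both and lyse directly in SDS. Compare yield, your key sites and degradation by blot or semitryptic search. Choose scraping only if your transporters survive it. If sites are scarce, prepare crude membranes from frozen pellets with inhibitors in balanced daytime batches. For a few essential but weak sites, targeted PRM is the fallback.

At collection, use ice-cold calcium- and magnesium-free PBS with phosphatase and protease inhibitors. Open the same segment, gently wipe off mucus, cut into 1 to 2 cm pieces and wash three times. Rotate in 2 mM EDTA for 30 minutes at 4°C, then release villi by inverting in fresh PBS. Pellet at about 400 g for five minutes, wash and snap-freeze.

Allow about an hour per sample, stagger the mice and rehearse solo, since differences between day and night processing could look like a rhythm. Keep euthanasia and food access consistent, and use dim red light for live animals in the dark phase. Freeze two aliquots per mouse and keep one, so that a failed run cannot cost you the study.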